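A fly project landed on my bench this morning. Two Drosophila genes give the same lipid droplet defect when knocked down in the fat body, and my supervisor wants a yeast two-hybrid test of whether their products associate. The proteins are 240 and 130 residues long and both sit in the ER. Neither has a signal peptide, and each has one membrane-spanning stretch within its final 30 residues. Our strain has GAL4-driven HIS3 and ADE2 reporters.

That topology makes both tail-anchored, which decides the cloning. Trimming the hydrophobic ends would seem to help nuclear entry, but those ends might make the contact or hold the partners in register. I could get blank plates from a real pair. Anchored fusions can activate GAL4 reporters selectively, although nobody knows exactly how they reach them.

So the main test uses each complete coding sequence, native stop included, placed after the GAL4 binding domain and, separately, after the activation domain. One more reverse primer per gene gives me matching versions that stop before the helix. I'll plate intact with intact, each single deletion and the double deletion, both ways round, on histidine and then adenine selection. Controls are empty vectors and an unrelated tail-anchored fly ER protein, because a soluble control cannot expose sticky helices.

Growth confined to the intact pair, with clean controls and deletions visible on a blot, means the signal needs the anchor region. It doesn't prove that the helices touch. The precedent is mostly from one plant family, so I'll check any positive by co-localization and reciprocal co-immunoprecipitation in fly cells.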